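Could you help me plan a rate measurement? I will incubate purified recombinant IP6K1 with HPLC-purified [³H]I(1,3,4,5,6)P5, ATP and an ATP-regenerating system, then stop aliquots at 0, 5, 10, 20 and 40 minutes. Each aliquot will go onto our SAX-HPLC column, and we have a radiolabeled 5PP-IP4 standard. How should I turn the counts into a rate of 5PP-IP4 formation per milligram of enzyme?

You can integrate the peak matching your standard and treat it as 5PP-IP4. That assignment needs more care in extracts of [³H]inositol-labeled HCT116 cells, where some unidentified signal stays at this position after both IP6K1 and IP6K2 are deleted. Cells distribute the label among many compounds, however. Your label enters as one purified substrate and meets one purified enzyme, so there are no other labeled cellular species to contribute.

1. Run the substrate and the 5PP-IP4 standard on the gradient you will use for the samples. Set an integration window around each.

2. Prepare the reaction with a known amount of IP5, including any unlabeled substrate, and a known mass of enzyme. Include your ordinary no-enzyme blank.

3. Withdraw equal aliquots at the planned times and quench them all in the same way. Keep them cold, and neutralize promptly if you use acid, because pyrophosphates can hydrolyze.

4. Separate and count each aliquot. Integrate the substrate, the 5PP-IP4 and any further product, subtracting the blank from the product windows. Check that total recovered radioactivity is similar across the runs.

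5. Divide the 5PP-IP4 counts by the total recovered counts. Multiply that fraction by the starting amount of IP5 in the aliquot to obtain the amount of product.

6. Plot product against time and fit the early, linear portion, preferably while less than about a tenth of the substrate has been consumed. If the five-minute sample is already beyond that range, dilute the enzyme or sample sooner.

7. Divide the slope by the milligrams of enzyme in one aliquot, and repeat with independent reactions to estimate the variation.

Go ahead with the assay as designed, and use the whole blank-corrected peak to report the rate of 5PP-IP4 formation.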